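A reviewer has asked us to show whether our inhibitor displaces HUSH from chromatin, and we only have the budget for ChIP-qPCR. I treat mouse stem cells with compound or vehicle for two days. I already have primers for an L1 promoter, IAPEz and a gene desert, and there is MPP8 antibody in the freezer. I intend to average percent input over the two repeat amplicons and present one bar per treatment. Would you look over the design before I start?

The most valuable change is to add a TASOR pull-down to both treatment arms. TASOR is specific to HUSH, whereas MPP8 is also found with TRIM28 on LTR elements. IAPEz can host both complexes, so its MPP8 signal might increase even if your compound removes HUSH. Averaging that with a decrease at L1 could make an active compound look inert.

1. Divide each vehicle and inhibitor chromatin preparation among TASOR, MPP8, TRIM28 and IgG pull-downs. An endogenous TASOR tag is preferable to the unreliable antibodies, with untagged cells to establish background.

2. Expand the primer panel. Include a HUSH target without TRIM28, an H3K9me3-negative HUSH target, and a TRIM28 site that has MPP8 but no TASOR. Keep the gene desert.

3. Confirm those assignments in vehicle samples. Call an amplicon a HUSH target when both subunits are enriched. You can annotate H3K9me3, but its presence does not establish HUSH binding.

4. Calculate percent input, then log2(inhibitor/vehicle), for each protein at each amplicon. Display them individually, grouped by TRIM28 status and repeat family.

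5. Answer the reviewer from TASOR. If it decreases at IAPEz while MPP8 increases, HUSH has been lost and independent MPP8 binding has grown. A matching increase at the MPP8-only amplicon strengthens that reading.

6. Use spare cells for subunit immunoblots and a co-immunoprecipitation to see whether the complex is still present and assembled. Probe LINE-1 ORF1 to see whether silencing has weakened.

Opposite behavior of the two subunits has been established in only one cell type, so your compound may or may not cause it. The paired measurements will tell you. If TASOR proves impossible, say that you measured MPP8 and that the assay cannot settle HUSH occupancy at IAPEz.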